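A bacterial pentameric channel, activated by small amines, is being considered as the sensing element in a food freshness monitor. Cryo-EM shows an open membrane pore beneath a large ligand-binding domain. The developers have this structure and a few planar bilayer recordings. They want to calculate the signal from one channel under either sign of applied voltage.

Let the protein relax for about a microsecond without backbone restraints or voltage, then restrain it to relaxed, open snapshots to measure current. The reason follows from the path ions take.

Ions reach the vestibule through the apex or through gaps between subunits, then cross the pore. Treating these routes roughly as resistors gives

1/G ≈ 1/Gpore + 1/(Gapical + Glateral).

An open pore makes only the first term small. If the imaged outer domain is too compact, the second can dominate, and restraints preserve that defect. Inward flow then drains the vestibule faster than it refills, so current can fall severalfold while outward flow looks correct.

Widening can take over half a microsecond, hence the long relaxation. Run about four replicates with ligand weakly tethered, wait for the radii to level off, and preselect at least two hydrated frames. Hold each backbone at 5 kcal/mol/Å², apply E = V/Lz, where Lz is box height, and divide net transferred charge by time.

Transfer to this protein is unproven, and outward current may overshoot, so test both slopes against the bilayer data.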